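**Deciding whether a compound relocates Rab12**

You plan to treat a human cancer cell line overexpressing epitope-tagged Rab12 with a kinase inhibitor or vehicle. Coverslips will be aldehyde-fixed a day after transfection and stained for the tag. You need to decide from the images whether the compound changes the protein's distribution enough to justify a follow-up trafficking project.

**Risk.** Two diffuse images do not establish that a drug did nothing. Overexpressed HA-Rab12 already looks diffuse in directly fixed HeLa cells, whichever end carries the tag, although it shows a Golgi pattern when the cytosol is removed first. Labs have had differing outcomes, so establish the baseline in your own vehicle-treated cells.

**Cause.** Fixative immobilizes soluble protein. The leading interpretation is that this veils Rab12 already on the Golgi, though washing could also promote binding there or dislodge Rab12 elsewhere.

**Action.** Pilot extraction before fixation, then apply it identically to both arms if it helps.

1. At the end of treatment, rinse the living cells twice with 1× buffer, made from 20 mM HEPES at pH 7.2, 110 mM potassium acetate and 2 mM magnesium acetate.
2. Cover them with the same buffer plus 40 µg/mL digitonin, and hold on ice for 5 minutes.
3. Pass them through a 1× rinse, a 5-minute soak in 5× buffer and another 1× rinse.
4. Add fixative only now, then label the tag and a Golgi marker.

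**Checks.** Keep directly fixed coverslips for both drug and vehicle. Add untransfected cells for background and an extracted set washed only in 1× buffer, which may serve equally well. Verify that soluble GFP leaves the cells in both arms, since unequal washout can imitate relocation. Look for marker overlap after extraction and in low expressers fixed directly.

**Interpretation.** Extracted cells report only what withstands washing, so a weaker Golgi signal does not by itself prove movement into the cytosol. Consult the directly fixed cells for overall expression, and rely on them if they already resolve membranes. Pursue the compound if a reproducible shift after extraction is echoed in directly fixed low expressers. If the shift appears only after extraction, confirm it by live imaging or endogenous staining before starting the project.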